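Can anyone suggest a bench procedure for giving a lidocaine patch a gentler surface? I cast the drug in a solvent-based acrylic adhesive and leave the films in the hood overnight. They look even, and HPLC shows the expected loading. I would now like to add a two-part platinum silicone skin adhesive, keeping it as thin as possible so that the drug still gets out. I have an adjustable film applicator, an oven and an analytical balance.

Spread the silicone on your films while it is still liquid, then heat them together. A separately cured layer pressed on afterward may remain on the skin when the patch is pulled away.

Two parts of your plan could prevent a full cure. Overnight airing may leave too much solvent, so try an hour at 80 °C and verify a residue below 1%. Also, resist going thin. Aim for 15–20 mg/cm², since adhesion between the layers becomes unreliable around 10. Extra silicone does not necessarily slow release much, so measure before reducing it.

Fix the cooled film flat, blend equal parts of silicone, remove the bubbles and draw it down within 30 minutes, using a blade wider than the film. Bake for 20 minutes at 80 °C. Subtract an uncoated disc's mass from a coated disc's mass and divide by area to check the dose of silicone. Add the liner last.

These conditions were developed for pirfenidone. Lidocaine is an amine and could inhibit platinum, so check a small piece for smearing, transfer and drug loss first.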